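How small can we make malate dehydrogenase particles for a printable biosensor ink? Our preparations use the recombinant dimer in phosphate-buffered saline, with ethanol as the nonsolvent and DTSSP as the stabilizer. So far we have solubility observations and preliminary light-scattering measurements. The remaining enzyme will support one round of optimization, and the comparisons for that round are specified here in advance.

The customary design includes DTSSP during desolvation and increases it to trap particles early. Its flaw is that higher doses can promote growth, possibly by tying neighboring clusters together.

Our main arm will instead assemble particles with ethanol alone, collect them by centrifugation, resuspend them in amine-free aqueous buffer, and then apply DTSSP (5 mM, one hour, 4 °C). Comparison arms will receive increasing early doses, all at 4:1 ethanol. Support comes from just one protein, so replicate diameters, measured in identical buffer, and enzyme recovery will decide the choice.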